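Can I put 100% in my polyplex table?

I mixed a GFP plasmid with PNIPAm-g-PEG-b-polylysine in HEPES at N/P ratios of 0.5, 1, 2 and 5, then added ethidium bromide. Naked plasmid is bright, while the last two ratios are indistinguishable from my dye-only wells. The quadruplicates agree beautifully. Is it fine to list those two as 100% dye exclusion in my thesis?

Best answer: Not yet. Your type of polymer can cut ethidium fluorescence by around 25% on its own, so wells that match dye alone may still hold substantial accessible DNA. Your quadruplicates would all share that bias.

Rerun the plate, adding identically treated polymer-plus-dye wells without plasmid at all four concentrations. Remaining signal is 100 × (polyplex − matched blank)/(naked plasmid − dye alone), and exclusion is 100 minus that. Use your measured blanks, since the 25% is only an early estimate. Your exclusion may still prove high.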